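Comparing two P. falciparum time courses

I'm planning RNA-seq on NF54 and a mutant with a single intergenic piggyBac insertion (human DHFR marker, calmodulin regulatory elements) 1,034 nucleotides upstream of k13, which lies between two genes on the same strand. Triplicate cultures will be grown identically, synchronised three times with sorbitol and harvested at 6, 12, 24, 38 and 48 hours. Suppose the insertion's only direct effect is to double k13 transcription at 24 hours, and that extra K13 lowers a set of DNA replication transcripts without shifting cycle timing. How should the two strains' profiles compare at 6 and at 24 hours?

An insertion carrying calmodulin regulatory elements could, in principle, affect the genes on either side of k13, and their downstream effects might then be credited to K13. That would require a second direct effect of the insertion, however, and your premise is that doubling k13 transcription at 24 hours is the only one. Neighbouring genes therefore do not change the prediction, and their read counts will be available in the same dataset.

At 6 hours, the parasites are early rings and the insertion is not altering k13 transcription. Even if some extra K13 protein carried over from the previous cycle, DNA replication genes are only weakly expressed at this stage, so there would be little for it to lower.

At 24 hours, the parasites are becoming trophozoites and beginning to express the replication machinery. Doubling transcription should roughly double k13 mRNA, provided its turnover is unchanged. As the extra protein accumulates, the responsive replication transcripts will fall below their NF54 levels. Your assumptions set the direction of that decrease but not its size, and the time needed to make the protein could leave it more evident in a later sample. Because cycle timing is unchanged and both strains are synchronised and grown identically, each harvest compares the same developmental stage, so the decrease will reflect regulation rather than a developmental lag.

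Apart from reads from the human DHFR marker, the two profiles should be essentially the same at 6 hours, including k13. At 24 hours, they should still match closely overall, but the mutant should show about twice as much k13 transcript (a log2 fold change near +1) and lower levels of the affected DNA replication transcripts.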